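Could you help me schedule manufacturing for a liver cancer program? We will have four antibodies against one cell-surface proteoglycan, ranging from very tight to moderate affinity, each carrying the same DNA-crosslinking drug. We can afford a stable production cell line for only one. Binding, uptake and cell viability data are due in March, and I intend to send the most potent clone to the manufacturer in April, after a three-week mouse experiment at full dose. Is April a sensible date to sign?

I would move the date, because neither efficacy test can reliably tell you which clone to manufacture. With pyrrolobenzodiazepine conjugates against GPC3, a moderate binder that seems no better than isotype in culture gives the best tumor control at low doses, and full doses conceal its lead. Your panel may behave the same way.

In March, keep the most potent clone and a moderate one that binds specifically and internalizes, however poor its killing curve. Prepare both, plus an isotype conjugate, with the same drug loading. Dose them equimolarly in one xenograft model at a fully active level and at roughly a third of that. Extend your three weeks to six or seven, as relapse can take a month to show, and leave room for a lower dose if they tie.

The moderate clone stays in contention if it outperforms isotype and equals or outlasts the potent one where that one only partly controls growth. Evaluate toxicity separately. Reserve a summer slot, and sign for the tolerable clone with the longest low-dose control.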